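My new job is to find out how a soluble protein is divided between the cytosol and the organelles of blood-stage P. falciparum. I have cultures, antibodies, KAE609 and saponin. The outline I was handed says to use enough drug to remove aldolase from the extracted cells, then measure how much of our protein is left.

Aldolase loss cannot be my stopping point. Another cytosolic protein might leave only partly at 100 nM, mimicking an organellar pool, yet wash out at 1 µM, where mitochondrial and apicoplast signals can persist.

I will therefore compare both doses with vehicle for 2 h, add 0.05% saponin and interpret the 1 µM pellet. I need synchronized trophozoites around 30–34 h, normal sodium, and saponin verified for drug-dependent aldolase release. Leftover aldolase sends me back to stage and detergent first.

The dose evidence covers just one enzyme's isoforms, so I will check that retention levels off.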